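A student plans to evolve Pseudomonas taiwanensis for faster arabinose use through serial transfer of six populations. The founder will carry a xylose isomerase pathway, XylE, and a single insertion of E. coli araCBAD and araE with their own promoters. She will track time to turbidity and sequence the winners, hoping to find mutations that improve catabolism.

What will early transfers select? They will favor mutants with broken araE. Even one copy causes lengthy, clone-dependent lags here, probably through AraE overproduction, so earlier turbidity need not mean better catabolism.

What should she check beforehand? Since reports from different labs conflict, she should follow at least two clones with araE and two without on arabinose for up to a week, measuring lag and rate separately.

Which founder should she use? Integrating only araCBAD eliminates the long delay, so she should start there unless her comparison favors araE.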